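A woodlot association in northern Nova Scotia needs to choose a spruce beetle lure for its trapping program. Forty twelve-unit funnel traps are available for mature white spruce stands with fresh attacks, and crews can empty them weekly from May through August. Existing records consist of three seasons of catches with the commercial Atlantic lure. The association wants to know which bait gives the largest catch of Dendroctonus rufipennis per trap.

Our principal candidate will be MCOL, seudenol and spruce terpenes without frontalin, because it reflects eastern pheromone production. Comparing only the standard products would overlook it, since both contain frontalin. We anticipate several times the Atlantic lure's catch, but support is limited to New Brunswick and needs checking here.

The four treatments will be this blend, this blend plus frontalin, the Atlantic lure and the Rocky Mountain lure. The first two will show whether frontalin itself lowers catch. Each treatment will have the same terpene dispenser and one random position in each of ten blocks, with spacing of 15 m or more.

Staff will sex the spruce beetles, separate out eastern larch beetles, and count the predator Thanasimus dubius. If a cup is lost, that week will be excluded throughout its block.

Season totals will enter a Poisson mixed model, count ~ lure + (1 | block). After assessing overdispersion, we will test lure by likelihood ratio and compare pairs with Tukey adjustment. Female catch will also be reported separately, because males are likely to predominate.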